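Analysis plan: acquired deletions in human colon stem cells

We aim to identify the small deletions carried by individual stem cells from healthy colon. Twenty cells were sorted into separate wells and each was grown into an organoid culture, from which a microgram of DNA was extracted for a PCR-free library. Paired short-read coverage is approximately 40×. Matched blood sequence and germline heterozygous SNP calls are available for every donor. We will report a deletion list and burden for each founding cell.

These data arise through cell division. The founder's genome is copied by its descendants, so a heterozygous deletion it carried is present throughout the culture and appears in about half the reads. Mutations acquired during growth generally appear at lower fractions.

Matters differ when one cell's DNA is copied by MDA. That reaction creates chimeras resembling deletions, which must be screened by linkage to nearby SNPs. Because alignment errors make occasional deletion reads look intact, the screen needs a one-read allowance and a support threshold fitted to each cell. Our libraries come directly from cultured material. There are no MDA chimeras to screen out, and no step lets a single reference read veto a call. We will therefore use conventional clonal calling.

1. We will align the reads, mark duplicates, and check coverage, contamination and donor identity.

2. We will confirm that somatic substitution allele fractions peak near 0.5 in each culture, excluding cultures that appear to have several founders.

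3. We will run standard somatic indel and structural variant callers against matched blood, using their normal mapping and quality filters.

4. We will restrict analysis to diploid regions covered by at least 20 reads in both samples and remove variants supported in blood. Proximity to a heterozygous SNP will not be required.

5. We will retain deletions whose allele fractions are consistent with a clonal heterozygous event, starting with a minimum of 0.3. We will check that cutoff against inherited deletions of similar length, since alignment can favor the reference allele.

6. We will inspect larger events for reduced depth and loss of heterozygosity, and confirm a selection by junction PCR on reserved DNA.

7. We will divide each count by the callable length, scale it to the genome, and summarize by donor, noting that mutations from the earliest divisions in culture can occasionally pass as founder events.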